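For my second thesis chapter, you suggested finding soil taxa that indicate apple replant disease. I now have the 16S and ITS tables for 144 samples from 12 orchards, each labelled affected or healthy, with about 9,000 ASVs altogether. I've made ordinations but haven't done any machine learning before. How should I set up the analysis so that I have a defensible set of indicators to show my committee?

Build the analysis around the 12 orchards, because samples from one orchard aren't independent. I'd choose indicators with a differential abundance model, then use machine learning to test whether they carry over to an unseen orchard.

First, tabulate disease status by orchard and sequencing run. If orchards contain both affected and healthy samples, you can compare within sites, which is a strong design. If each orchard has only one label, you effectively have 12 replicates, and should present the indicators as exploratory.

Remove contaminants, plant reads and very shallow samples, then keep ASVs found in at least 10% of samples and three orchards. Analyse 16S and ITS separately, at both ASV and genus level, since genera often transfer better between sites. Run ANCOM-BC2 on the raw counts with disease status as a fixed effect and orchard as a random effect, using 5% FDR. Repeat with soil pH, if you have it, to see which associations might reflect soil chemistry.

For prediction, apply a centred log-ratio transform to each table with a small pseudocount, join them, and fit an elastic net logistic regression in glmnet with alpha 0.5. Train on 11 orchards and predict the twelfth, rotating through all of them. Filtering, tuning and any selection must use only the training orchards, or accuracy will be inflated. A random forest on the same folds is a useful comparison if you suspect nonlinear responses. Get a chance baseline by shuffling labels a few hundred times, within orchards if they're mixed and between whole orchards otherwise.

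Write down your rule before looking, for example that an indicator must pass FDR and be selected with the same sign in at least nine of the 12 fits. If little survives, try family level and report the leading taxa as candidates. Show your committee the held-out performance and each indicator's abundance orchard by orchard, which makes it obvious whether one site is carrying the result.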